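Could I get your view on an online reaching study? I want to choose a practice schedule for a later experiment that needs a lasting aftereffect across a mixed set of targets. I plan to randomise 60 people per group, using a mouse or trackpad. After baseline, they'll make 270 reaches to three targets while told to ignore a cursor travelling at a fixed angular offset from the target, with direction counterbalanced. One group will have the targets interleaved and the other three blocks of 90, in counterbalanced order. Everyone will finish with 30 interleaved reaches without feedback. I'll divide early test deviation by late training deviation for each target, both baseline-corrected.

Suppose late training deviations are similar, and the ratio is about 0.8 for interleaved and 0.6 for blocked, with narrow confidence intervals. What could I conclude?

I'll first check what the ratio represents. Late training deviations are similar, so the difference isn't produced by unequal denominators. The interleaved group really shows about a third more aftereffect early in the test.

I notice that only the blocked group changes schedule at test. Could that switch reduce expression of what they learned? It would have to remove a quarter of their aftereffect to explain the whole gap. Some cost is plausible, although adaptation to an ignored, clamped cursor is largely automatic, and both groups undergo the conspicuous change of losing feedback. More importantly, your later experiment needs an aftereffect across mixed targets. Any cost of switching to that arrangement is a real disadvantage of blocked practice for your purpose, so it wouldn't change the choice.

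I also wonder about time since practice. In the blocked group, the three targets were last trained about 180, 90 and zero reaches before testing, whereas all interleaved targets were trained moments earlier. Ordinary forgetting could explain much or all of the gap: illustrative ratios of 0.45, 0.55 and 0.8 average to 0.6. Counterbalancing doesn't remove those delays, but they too are part of using a blocked schedule. I would split the ratios by block position. A deficit confined to earlier targets would suggest forgetting or interference, while one in the final target too would suggest a switching cost or less stable learning.

I would conclude that interleaving leaves a larger aftereffect across mixed targets at the end of practice, about 80% versus 60% of the trained deviation, and I would choose it for the later experiment. That doesn't establish that it makes each memory decay more slowly. I would check that the advantage persists through the 30 test reaches and, if you need it to last much longer, add a probe at that delay.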